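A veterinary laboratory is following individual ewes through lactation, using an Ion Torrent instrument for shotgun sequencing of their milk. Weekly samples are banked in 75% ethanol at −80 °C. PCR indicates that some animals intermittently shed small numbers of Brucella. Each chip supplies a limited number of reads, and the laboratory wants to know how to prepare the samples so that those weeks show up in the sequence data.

Shotgun reads are drawn roughly in proportion to DNA mass, whichever instrument produces them. With target mass T, other microbial mass M and host mass H, the target's share is T/(T + M + H). A sheep cell holds over a thousand times the DNA of a typical bacterium, so H dominates a total extract.

Suppose selective host lysis and nuclease digestion leave a fraction h of host DNA and b of bacterial DNA. The share becomes bT/(bT + bM + hH). While host DNA still dominates, the gain is approximately b/h.

Ethanol may lower b, but enrichment requires only that b exceed h and that enough DNA remain for a library. Preserved milk can meet both conditions, so begin with depletion.

Centrifuge 4 mL at 16,000 × g, discard all liquid, add 200 µL of PBS, and complete HostZERO depletion before bead beating.

Because b is poorly known, compare split samples with and without treatment, including unspiked milk and milk spiked before ethanol addition. Continue if the target's share rises well above background. Reagent DNA also gains share as H shrinks, so check any rise in Pseudomonadaceae against kit blanks.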